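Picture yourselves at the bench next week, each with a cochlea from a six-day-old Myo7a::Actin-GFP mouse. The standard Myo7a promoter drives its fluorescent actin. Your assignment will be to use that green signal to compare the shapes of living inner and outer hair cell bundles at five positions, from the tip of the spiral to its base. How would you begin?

Begin with a census, because in these pups the promoter labels inner hair cells and misses most outer ones, essentially all of them at the base. Stain a few day-six cochleae for MYO6 to reveal the hair cells. Keeping the microscope settings fixed, count what fraction are green, for each cell type in each turn. Where inner cells shine and your outer cells are too faint, try a different driver. Pou4f3 elements are one possibility, still needing the same census and checks of onset, other cells and hearing. Use a driver only if it shows both types at all your positions.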